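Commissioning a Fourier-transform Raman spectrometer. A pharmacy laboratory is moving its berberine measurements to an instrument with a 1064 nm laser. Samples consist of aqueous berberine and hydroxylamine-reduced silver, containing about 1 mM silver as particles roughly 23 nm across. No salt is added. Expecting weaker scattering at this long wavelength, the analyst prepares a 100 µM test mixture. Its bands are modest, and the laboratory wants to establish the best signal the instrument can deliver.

The test mixture should contain 1 µM berberine. Add one volume of 20 µM stock to nineteen volumes of fresh colloid, measure immediately and integrate from 1242 to 1308 cm⁻¹.

Raising the dose cannot compensate for the laser, because berberine builds the aggregates that enhance its spectrum. The response has the same shape at 532, 785 and 1064 nm, although enhancement is greatest at 785 nm. It is undetectable at 0.1 µM, crests near 1 µM and settles several times lower at 10-100 µM.

To verify the preparation, compare extinction spectra of equally aged mixtures and seek the strongest band near 700 nm. This remains a useful guide with 1064 nm excitation. Merely finding the band is insufficient, since it also appears at 10 µM. Calculated monolayer coverage is equally unhelpful, giving roughly 0.2-5 µM depending on the assumed particle count.

The optimum is only coarsely established, for one recipe in water. If the colloid or medium changes, scan 0.1-100 µM in decades and refine around the highest signal.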